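What becomes of the cells that an experiment misses? When the enzyme Cre deletes a gene in mouse T cells, a few can escape by shutting the enzyme off. If their mutant neighbors decline with age, they fill the gap and disguise the damage.

In cultured mast cells given a new gene by electric pulse, those that receive nothing go on secreting normally, diluting the gene's measured effect. Either way, untouched cells keep working, and something important looks dispensable.

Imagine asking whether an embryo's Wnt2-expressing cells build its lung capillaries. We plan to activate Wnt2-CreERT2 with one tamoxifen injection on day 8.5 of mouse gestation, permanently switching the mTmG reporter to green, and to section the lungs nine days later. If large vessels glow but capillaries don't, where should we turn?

This plan also trusts one intervention to reach everybody. Progenitors that slip through would keep building vessels, just as missed mast cells keep secreting, and we would wrongly seek another ancestor. Unlike the T cells, they need no growth advantage to fool us.

Turn first to the reporter. For unexplained reasons, the dimmer R26R-EYFP, at the same genomic address, commonly marks over ten times more cells with this driver, capillaries included. Breed siblings carrying one reporter or the other, so that they share a tamoxifen dose, and compare labeling within several litters. Include untreated controls, brighten EYFP with anti-GFP antibody, and search thick sections with capillary markers before ruling out this ancestry.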